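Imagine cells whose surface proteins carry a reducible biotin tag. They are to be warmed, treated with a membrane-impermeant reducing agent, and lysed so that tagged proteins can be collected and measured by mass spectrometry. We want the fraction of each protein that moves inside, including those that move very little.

Subtract an identically processed, never-warmed, stripped control. If a fraction f enters and a fraction r of the remaining surface tag escapes cleavage, you collect f + r(1 − f). Without warming, you collect r, so the difference approximates f. As f shrinks, surface tag dominates the uncorrected signal.

Measure r yourself, since laboratories get different values. If it matters beside f, mask intact cells with free streptavidin, wash before lysis, and verify that r drops while the difference holds, as happens in HeLa. The mask isn't proven to withstand lysis, so subtract regardless.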